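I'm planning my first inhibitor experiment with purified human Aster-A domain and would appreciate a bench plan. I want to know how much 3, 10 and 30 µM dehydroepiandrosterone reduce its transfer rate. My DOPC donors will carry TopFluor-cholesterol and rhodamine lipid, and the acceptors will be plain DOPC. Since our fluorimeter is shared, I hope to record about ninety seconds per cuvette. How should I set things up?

Above all, keep the steroid out of your protein stock. When Aster-A meets excess dehydroepiandrosterone first, transfer is held up for a time that increases with dose, then quickens steeply. Ninety seconds might capture only the holdup and make inhibition seem too strong.

Combine the two liposome populations at 8 µM lipid apiece, add steroid, and wait two minutes. Then add Aster-A to 125 nM. You will see very little lag this way, although even your top dose should leave some transfer. Keep solvent equal across doses, vehicle and protein-free blanks.

Take readings ten seconds apart for a minimum of ten minutes, carrying on if the curve remains stalled or is steepening. Scale to the signal before protein and check the shape before fitting. With no lag, use blank-subtracted initial slopes in 1 − v(dose)/v(vehicle). With a residual lag, give the steepest slope plus the time after protein addition at which its tangent intersects the baseline.

Reserve about fifteen minutes per cuvette and start every reaction with protein.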